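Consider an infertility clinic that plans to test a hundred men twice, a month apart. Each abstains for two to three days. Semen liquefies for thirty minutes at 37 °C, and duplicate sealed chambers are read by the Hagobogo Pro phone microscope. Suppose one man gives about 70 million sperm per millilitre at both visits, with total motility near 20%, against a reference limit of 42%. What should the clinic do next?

The 42% limit comes from conventional microscopy of fresh, warm semen, so the question is what else differs in the phone reading. Any consistent bias would survive both duplicate chambers and repeat visits.

The software might count debris as immotile sperm or miss moving cells. At 70 million per millilitre and 20% motility, about 14 million are moving. For true motility to be 42% through debris alone, more than half the counted objects would have to be false. Alternatively, about two thirds of moving sperm would have to be missed. Modest errors are plausible, but errors this large are unlikely in a well-liquefied sample at an easily counted concentration.

The chamber may also cool below 37 °C. Brief cooling to room temperature mainly slows sperm, however, and is unlikely to halve the proportion moving at all. Sealing limits drying, and abstinence and liquefaction are standard.

The likeliest reading is persistently low motility with a normal concentration. The clinic should arrange a standard laboratory semen analysis within an hour of collection, including progressive motility, morphology and a vitality test to distinguish dead from living immotile sperm. An andrological history and examination should accompany it, covering varicocele, infection, fever, medication and lubricant use, before treatment is chosen.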